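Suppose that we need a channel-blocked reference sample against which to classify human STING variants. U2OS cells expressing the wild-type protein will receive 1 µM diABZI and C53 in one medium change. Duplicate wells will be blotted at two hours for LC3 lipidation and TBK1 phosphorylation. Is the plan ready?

The reference assumes that a drug removes exactly one activity. If it also interrupts transport, two defects pass for one. Bafilomycin, used to stop lysosomal digestion, can likewise leave proteins in the Golgi, probably by stalling their exit.

STING must cross the Golgi to drive most lipidation, so our standard for channel failure might really represent failed delivery. Indeed, simultaneous C53 can hold STING in puncta short of the Golgi, where it still activates TBK1. The blot would look convincing either way.

Reports are mixed, so image that condition in your line. For the reference, give diABZI alone, find the peak of STING overlap with GM130 (about 60 minutes), and add C53 then, before LC3 puncta form. Accept the sample only if confocal images show STING entering and leaving the Golgi.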